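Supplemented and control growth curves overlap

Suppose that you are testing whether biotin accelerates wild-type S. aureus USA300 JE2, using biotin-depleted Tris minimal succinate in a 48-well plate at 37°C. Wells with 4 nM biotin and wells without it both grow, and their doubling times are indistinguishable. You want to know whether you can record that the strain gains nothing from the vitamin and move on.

The usual practice is to accept a comparison made at the growth optimum, but this can overlook a real advantage. Under these conditions, overlapping curves are expected at 37°C. At 30°C, the same dose reduces JE2's doubling time by about one third. The reason remains unsettled, and outcomes differ from one lab to another, so check your own isolate and medium as follows.

1. Wash an overnight culture once and dilute it to OD600 0.0001 in depleted medium.
2. Divide it between 0 and 4 nM biotin, using 500 µL per well in triplicate.
3. Incubate one shaken plate at 30°C, which is the essential change, and a matching plate at 37°C.
4. Read every 15 minutes for up to 40 hours, then compare exponential doubling times.

If you have a ΔbioA mutant, include it to confirm depletion, since it should grow only with the supplement. If biotin speeds the wild type at 30°C, record the benefit with its temperature and run further assays there.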